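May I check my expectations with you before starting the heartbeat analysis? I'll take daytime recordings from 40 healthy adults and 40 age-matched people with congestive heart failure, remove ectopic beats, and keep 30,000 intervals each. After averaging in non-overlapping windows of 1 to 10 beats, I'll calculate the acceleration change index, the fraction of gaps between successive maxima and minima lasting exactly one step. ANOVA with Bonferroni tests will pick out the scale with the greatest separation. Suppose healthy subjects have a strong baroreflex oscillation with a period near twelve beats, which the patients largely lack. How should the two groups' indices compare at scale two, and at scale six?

Let's draw a twelve-beat wave and see what averaging does to it. At scale two we have six points per cycle, so maxima and minima lie three steps apart and one-step gaps are scarce. At scale six we have two points per cycle, so the series alternates and one-step gaps dominate. For comparison, uncorrelated noise gives about 0.63 and a random walk gives 0.5.

What else does the window do? Six-beat averaging retains at most about 64% of the wave's amplitude, and cancels it when the windows are centred on its zero crossings. To lose the effect, though, we would need that alignment to persist, whereas a real rhythm drifts in phase over 30,000 beats.

Two-beat averaging can also turn a four-beat breathing rhythm into alternation, raising the healthy index. That could narrow the difference, but reversing it would need respiratory swings rivalling the slow wave. With daytime recordings and the strong baroreflex oscillation we have assumed, that is less likely.

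Averaging also costs us points, but scale six still leaves 5,000. That gives a rough sampling error of 0.01 per person, too small to hide a strong oscillation, although it could swap two nearly tied scales.

We therefore expect the healthy index to be lower than the patients' at scale two and higher at scale six, with the patients' curve comparatively flat. The same oscillation produces both differences, so we should report their signs and the crossover alongside whichever scale separates the groups best.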